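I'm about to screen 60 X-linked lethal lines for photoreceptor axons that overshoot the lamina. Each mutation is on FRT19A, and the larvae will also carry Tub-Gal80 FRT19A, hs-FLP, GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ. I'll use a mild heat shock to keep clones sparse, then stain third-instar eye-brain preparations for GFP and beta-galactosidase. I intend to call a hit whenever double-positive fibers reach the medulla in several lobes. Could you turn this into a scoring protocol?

Change the hit criterion first, because wild type would meet it. In this stock, Bolwig's nerve is GFP-positive despite Tub-Gal80, and Ro-tau-lacZ labels it too. It is the larval optic nerve and normally runs beyond the lamina, giving you a double-positive bundle without any mistargeting.

1. Before screening, stain several unshocked larvae of the complete genotype with anti-GFP alone. If you see just the nerve, go ahead. If you see nothing, make sure the nerve survived dissection and shocked siblings produce labeled clones, then go ahead. Suspect leaky FLP if scattered disc cells stain, and confirm that Gal80 is present if every photoreceptor stains. If you can't fit this in, assume that the nerve may be labeled and follow the remaining steps.

2. Make wild-type FRT19A clones alongside the mutant lines, with the same shock and staining. Add anti-Senseless to both sets.

3. Keep the disc attached to the brain, and capture disc, stalk and lobe together.

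4. Identify the nerve before scoring. It starts near the mouth hooks, passes over the eye-antennal disc and enters the brain through the stalk. It has no cell bodies in the disc. Leave it out of every count, but keep the preparation, since a green nerve does not show that Gal80 has failed generally.

5. Follow each candidate axon back to the disc, and accept it only if it joins a GFP-positive cell body. This matters most, because with sparse clones one false projection per lobe could dominate your score.

6. Use nuclear Senseless to set aside R8 cells, whose axons belong in the medulla. Identify R2-R5 with Ro-tau-lacZ, and record the fraction of their accepted axons that pass the lamina.

7. Score the controls identically. Even in wild type, a few R2-R5 axons near the nerve continue into the medulla.

Call a line a hit when its traced R2-R5 axons overshoot clearly more often than those of the wild-type clones.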